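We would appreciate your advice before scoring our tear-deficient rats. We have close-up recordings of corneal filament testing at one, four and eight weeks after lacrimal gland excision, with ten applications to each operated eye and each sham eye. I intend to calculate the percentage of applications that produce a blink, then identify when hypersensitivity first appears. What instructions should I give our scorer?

Have your scorer separate closures that begin while the filament touches the cornea from new closures immediately after it leaves. At one week, operated eyes can blink less during pressure but often on release, so pooling can turn a reduced response into apparent hypersensitivity.

Use the percentage of valid applications with a pressure blink as sensitivity, including blinks that dislodge the tip. At every visit, also report the release-only percentage and the sum. Evidence for the reversal is limited, so check whether pressure and summed scores disagree before naming an onset.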